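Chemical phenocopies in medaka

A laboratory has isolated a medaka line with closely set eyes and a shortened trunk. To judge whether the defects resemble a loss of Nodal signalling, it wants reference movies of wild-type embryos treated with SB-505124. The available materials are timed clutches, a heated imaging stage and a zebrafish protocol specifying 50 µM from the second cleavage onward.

Medaka embryos exposed to this compound before the blastula stage tend to disintegrate, leaving no anatomy to compare. The zebrafish schedule is therefore unsuitable. Rear the eggs untreated in their chorions to stages 10–11, identified by morphology at around 6–8 hours at 28 °C. Begin continuous exposure to 7.5 µM then, since by gastrulation Nodal will already have acted. Absent somites, gross neural defects and, commonly, a single eye become recognizable from late segmentation. Because this condition is not a proven optimum, each laboratory should confirm it against vehicle controls.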